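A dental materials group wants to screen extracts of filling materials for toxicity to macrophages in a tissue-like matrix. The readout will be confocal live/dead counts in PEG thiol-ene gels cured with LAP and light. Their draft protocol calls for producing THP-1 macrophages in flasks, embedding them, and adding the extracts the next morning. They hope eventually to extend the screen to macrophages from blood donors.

**1. What could make a harmless extract look toxic?**

The cells might be dying before it is added. THP-1 macrophages raised on plastic can lose viability after radical photoencapsulation, even when the conditions are gentle enough for monocytes. Heavy background death would also leave little room to detect real toxicity.

**2. How should the draft change?**

The group should embed suspension monocytes at 5 million cells/mL and let them mature inside the matrix. After curing thin gels with 2 mM LAP at 365 nm and 10 mW/cm² for two minutes, they should supply 200 nM PMA for 72 hours. Extracts go into PMA-free medium after at least two washes.

**3. What must they verify for themselves?**

Laboratories disagree on how well this works, so extract-free gels need survival counts on days 1, 3, and 7, along with CD11b and CD68 staining. The outcome is not established for primary macrophages. Before moving to donor cells, the group should compare both orders in a small viability pilot, using a differentiation treatment suited to those cells.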